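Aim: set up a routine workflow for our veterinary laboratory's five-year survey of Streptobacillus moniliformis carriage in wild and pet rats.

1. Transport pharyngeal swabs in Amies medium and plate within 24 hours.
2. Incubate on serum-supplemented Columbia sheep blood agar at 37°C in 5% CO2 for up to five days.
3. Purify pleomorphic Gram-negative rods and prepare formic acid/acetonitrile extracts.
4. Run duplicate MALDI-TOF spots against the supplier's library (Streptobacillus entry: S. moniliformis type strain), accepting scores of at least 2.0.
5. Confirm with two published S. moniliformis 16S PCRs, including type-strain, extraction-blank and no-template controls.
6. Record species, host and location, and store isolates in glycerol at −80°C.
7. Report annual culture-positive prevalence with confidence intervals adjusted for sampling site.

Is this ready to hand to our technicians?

Imagine that we reach year five with every control behaving, and someone shows that our prevalence figure is wrong. We could have lost true positives, or given isolates the wrong name.

Losses are plausible because this organism is fastidious and pharyngeal flora can overgrow it. However, prompt plating, serum, carbon dioxide and five days of incubation suit it, and we explicitly report culture-positive prevalence. Its inhibition by the anticoagulant in blood culture bottles is irrelevant to these plates. Reagent contamination should show in the blanks.

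Naming is harder to defend. Rats also carry close relatives, including S. notomytis and S. ratti, which are particularly associated with black rats and look much the same in culture. With only one Streptobacillus entry, our library cannot offer a competing species. A relative might score below 2.0 and be dropped, as might an atypical true isolate, and results differ between labs on whether relatives reach that threshold, but any relative that passes will be called S. moniliformis. Duplicate spots would simply repeat that answer.

Would the PCRs catch it? The 16S gene is very similar across this genus, and primers designed for S. moniliformis can amplify its relatives. Both assays target that gene, so their agreement adds little. The type strain shows that the right species amplifies, and the blanks show that the reagents are clean, but nothing shows that a wrong species is rejected. Because pet rats are Norway rats while wild catches may include black rats, the error could also distort comparisons between the groups.

We should make one change before handover, which is to assign species by sequencing a more discriminating gene, such as gyrB, against type-strain sequences from across the genus. This should cover every presumptive Streptobacillus isolate, including those scoring below 2.0. We can be fairly sure that the present workflow risks mixing species, although how often depends on which rats we catch. With MALDI-TOF and the PCRs serving as screens for that final identification, the rest can go to the technicians as written.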